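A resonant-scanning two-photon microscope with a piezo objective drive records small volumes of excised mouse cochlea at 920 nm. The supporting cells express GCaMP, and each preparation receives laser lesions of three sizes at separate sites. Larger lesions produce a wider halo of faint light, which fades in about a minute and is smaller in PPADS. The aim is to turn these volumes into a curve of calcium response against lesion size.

Start with what reaches the detector. As a simple model, write background-subtracted brightness as F = T(G + A), where G is indicator emission, A is native emission and T describes the tissue's optics. For small changes,

ΔF ≈ TΔG + TΔA + (G + A)ΔT.

Only the first term carries the calcium signal. Setting G to zero leaves TΔA + AΔT, and damaged cochlear epithelium can indeed brighten without indicator. The presumed cause, still unproven, is ATP-driven cell shrinkage. Since ATP also raises calcium, PPADS can reduce both contributions, and both last about a minute. Neither timing nor blockade isolates ΔG.

Removing G does distinguish them, which gives the method:

1. Make each lesion size in several indicator-negative littermates, matching age, turn, depth, power and gain.
2. Subtract a quiet region and calculate ΔF = F − F₀, averaging the 30 prelesion seconds for F₀. Dividing by a dim baseline would exaggerate the negative response.
3. Plot both genotypes against lesion size.

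The GΔT term is missing from negatives, so subtracting the curves gives no exact correction. Infer calcium where the GCaMP response is clearly larger and follows expressing cells' outlines.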